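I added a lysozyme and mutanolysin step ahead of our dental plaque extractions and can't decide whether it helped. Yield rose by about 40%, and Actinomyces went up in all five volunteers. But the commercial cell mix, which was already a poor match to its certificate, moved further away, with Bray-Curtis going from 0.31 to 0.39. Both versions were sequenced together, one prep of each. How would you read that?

I would read it as a probable improvement for plaque. Actinomyces has a tough wall, and its rise in all five volunteers, together with more DNA, is what better lysis should produce.

The cell mix is weaker evidence. With one prep of each, you can't tell whether a change of 0.08 exceeds ordinary variation, and starting at 0.31 suggests a separate problem, possibly the product itself, since a cell mix can miss its certificate even with sound extraction. Better lysis can even worsen the match if it boosts organisms that were already overrepresented.

Look at which members moved. If susceptible Gram positives rose, the enzymes probably worked, while Staphylococcus may lose share because it resists lysozyme. Check that you are using certificate values adjusted for copy number if this is 16S, and that you aren't discarding supernatant containing DNA from fragile cells.

To settle it, extract the mix, a second supplier's cell mix and one pooled plaque sample in triplicate by both methods. Add an enzyme blank, since enzymes can carry bacterial DNA, and the matching DNA standard to expose bias after extraction. If both methods badly distort your original mix in the same way but recover the second, leave the original out of the decision. An Actinomyces qPCR on equal plaque inputs would confirm that absolute recovery rose.

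Keep the step if the plaque gain repeats and the blank is clean. If tough organisms remain low in both mixes, add or strengthen bead beating.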